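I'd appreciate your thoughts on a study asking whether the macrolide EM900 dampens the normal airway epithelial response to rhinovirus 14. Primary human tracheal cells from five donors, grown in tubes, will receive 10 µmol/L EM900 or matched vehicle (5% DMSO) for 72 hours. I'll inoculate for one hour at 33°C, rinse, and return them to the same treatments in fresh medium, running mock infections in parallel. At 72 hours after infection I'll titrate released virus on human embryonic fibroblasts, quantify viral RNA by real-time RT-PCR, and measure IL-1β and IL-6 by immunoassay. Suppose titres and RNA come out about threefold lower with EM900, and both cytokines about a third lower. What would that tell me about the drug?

I start with what the cells experience, which is six days in 5% DMSO, three before infection and three after. That is about 0.7 mol/L, and fifty times the 0.1% usually taken as a comfortable limit for primary cells. At that level I expect disturbed membranes, broad changes in gene expression and substantial cell death or detachment. DMSO can also suppress inflammatory signalling, while dying cells can release IL-1β, so it acts on the very things being measured.

Does matching the vehicle rescue the comparison? It shows what adding EM900 does in 5% DMSO, but both arms would be injured, and so would the mocks. The solvent would have to be nearly inert for these cultures to represent a normal response, and that is very unlikely at this dose and duration.

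I also wonder whether the readouts are independent evidence. If EM900, a lipophilic macrolide, adds a little toxicity to already stressed cells, fewer survivors could yield less virus, RNA and cytokine together. Losing a third of the cells could account for the cytokine drop, and poorer replication in the remainder could account for the threefold fall in virus. Even in healthy cultures, less virus could mean less cytokine without any direct anti-inflammatory action.

So I would conclude only that EM900 lowers virus and cytokine output in solvent-damaged cultures, which wouldn't establish that it dampens the normal epithelial response. I'd first check whether 5% is a slip for 0.05%. If it is real, I'd remake the dosing from a 10 to 20 mmol/L stock, giving 0.1 to 0.05% DMSO, include a medium-only arm, and measure attached cell number and viability at infection and harvest. The same results under those conditions would support reduced rhinovirus replication with an accompanying fall in cytokines.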